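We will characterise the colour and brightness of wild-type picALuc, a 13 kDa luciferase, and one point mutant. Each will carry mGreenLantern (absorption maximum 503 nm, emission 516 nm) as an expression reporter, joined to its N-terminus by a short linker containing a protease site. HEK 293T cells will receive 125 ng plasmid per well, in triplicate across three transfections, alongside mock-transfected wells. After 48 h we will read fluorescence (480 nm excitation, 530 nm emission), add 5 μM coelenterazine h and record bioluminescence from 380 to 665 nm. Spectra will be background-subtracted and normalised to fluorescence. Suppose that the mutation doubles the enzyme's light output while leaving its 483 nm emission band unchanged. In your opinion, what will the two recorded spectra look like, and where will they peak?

The design treats mGreenLantern as a passive expression marker, but could it also accept energy from the luciferase? That requires spectral overlap and a separation of no more than several nanometres. A broad emission band centred at 483 nm overlaps strongly with absorption at 503 nm, and a short linker to such a small enzyme supplies the proximity. Nothing here cleaves that linker, so substantial bioluminescence resonance energy transfer is expected. Neither mock subtraction nor normalisation to fluorescence will remove it.

The brightness comparison should survive, provided the mutation leaves transfer efficiency unchanged. To measure the enzyme's own colour, however, cleave the linker in a lysate or express the luciferase untagged.

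I expect both spectra to show a green peak near 516 nm, together with a blue peak or shoulder near 483 nm. The green peak may well be the taller, although that depends on distance and orientation in the fusion. The mutant's curve should have the same shape at about twice the height.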